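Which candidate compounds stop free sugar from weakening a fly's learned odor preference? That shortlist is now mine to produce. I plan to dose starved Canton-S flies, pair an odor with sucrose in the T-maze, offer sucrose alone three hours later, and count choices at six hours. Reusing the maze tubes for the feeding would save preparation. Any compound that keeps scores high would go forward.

I'll give the later sucrose dry, on paper, for five minutes in odor-free agar vials. Hungry Canton-S flies lose part or all of their learned approach that way, but retain it if fed in maze tubes or with a novel odor present. Using the tubes would make even useless compounds look protective. I can't say what it is about vials, but I can use them regardless.

Each compound and the vehicle will get parallel sucrose and plain-paper vials. Once vehicle flies show the drop, I'll shortlist compounds that shrink it while preserving plain-paper scores.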